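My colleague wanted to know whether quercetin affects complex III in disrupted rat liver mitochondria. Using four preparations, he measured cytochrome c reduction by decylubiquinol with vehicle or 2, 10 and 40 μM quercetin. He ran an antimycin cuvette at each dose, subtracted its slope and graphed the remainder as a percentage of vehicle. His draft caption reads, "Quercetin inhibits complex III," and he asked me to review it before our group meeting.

The caption cannot be judged until we see the two rates behind each bar. Subtraction assumes that background runs equally fast with the enzyme working or blocked. Quercetin is redox-active, and a compound that reduces cytochrome c, oxidizes the quinol or shuttles electrons between them can break that assumption, even with a blank at every dose. If a total remained at 50 while background went from 5 to 20, a third of the calculated activity would vanish with no slowing of the overall reaction.

I recommend these revisions, of which the third and fourth matter most.

1. Recover the initial total rate, T, and antimycin rate, B, for every preparation and dose. Compute S = T − B.
2. Calculate changes from each preparation's own vehicle, with confidence intervals across preparations. Use ΔS = ΔT − ΔB to apportion the loss.
3. Make the main figure show T, B and S against dose in the same absolute units.
4. Identify what moved. Lower T with stable B supports inhibition, whereas higher B with steady T suggests interference. If T drops and B climbs, both may contribute. A wide interval for ΔT leaves the question open.
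5. If B climbs, test quercetin without mitochondria against cytochrome c, quinol and both together. Negative results still allow a bypass that needs mitochondrial material.
6. Use an independent readout, such as oxygen consumption, before making claims about catalysis, since side reactions can also hide true inhibition.

Should background account for the loss, the caption should say, "The antimycin-sensitive rate fell because the insensitive rate rose, suggesting nonspecific electron transfer without establishing inhibition." Should B stay flat and the enzyme-free controls show no quercetin effect, his subtraction is adequate.

Evidence on this interference is thin, so his own dose series must establish its size and threshold. Any follow-up on complex I with ferricyanide also needs an enzyme-free check for NADH oxidation.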